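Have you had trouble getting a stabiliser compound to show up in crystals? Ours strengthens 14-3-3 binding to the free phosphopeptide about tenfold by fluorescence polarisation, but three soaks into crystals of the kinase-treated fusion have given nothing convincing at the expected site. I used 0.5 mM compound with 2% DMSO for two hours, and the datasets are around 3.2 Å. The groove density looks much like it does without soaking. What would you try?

My best bet is that this crystal form is the obstacle, so I'd move to co-crystallising unfused 14-3-3 with the exact peptide from your polarisation assay. A linker or lattice contact can block the pocket or shift the motif, and if your motif normally ends in a free carboxylate, any added residues matter. Inspect your model with symmetry mates displayed, which is the quickest check.

Low occupancy is the next possibility. Tenfold stabilisation doesn't mean that the compound binds tightly, and it may precipitate in mother liquor. Check its solubility there, then try 2 to 10 mM if achievable, with 5% DMSO, overnight and for three days. Keep it in the cryoprotectant so that it doesn't wash out.

Also, 3.2 Å can easily hide a partly occupied ligand. Calculate a soaked minus unsoaked difference map from your most isomorphous datasets, and search beyond the expected site.

Less likely, if you used PKA, a linker serine just before the motif's arginines may be phosphorylated and bound backwards, so the compound's pocket never forms. If you have one there and the side chains are unclear, count residues from 14-3-3's last tryptophan to the phosphate in an omit map and try building both directions.

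For co-crystallisation, use C-terminally truncated 14-3-3 sigma at 10 to 15 mg/ml, a twofold excess of peptide and 1 to 2 mM compound. Screen around 24 to 30% PEG 400, 0.2 M calcium chloride, 5% glycerol and HEPES pH 7.1 to 7.7 at 4 °C, which often yields better than 2 Å.

Before spending more beamtime, confirm that the compound stabilises sigma too, and run it against labelled peptide alone to exclude fluorescence or aggregation artefacts.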